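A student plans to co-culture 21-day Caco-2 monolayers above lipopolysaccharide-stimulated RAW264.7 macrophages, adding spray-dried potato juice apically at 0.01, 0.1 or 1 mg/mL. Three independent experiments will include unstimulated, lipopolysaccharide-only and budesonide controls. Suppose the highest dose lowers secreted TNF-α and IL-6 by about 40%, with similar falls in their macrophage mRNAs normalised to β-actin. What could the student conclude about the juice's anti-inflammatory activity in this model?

The first alternative I would weigh is toxicity, since potato juice contains the membrane-disrupting glycoalkaloids solanine and chaconine. To explain the result through cell loss, it would have to remove roughly 40% of the macrophages. That would lower secreted cytokines, but it would also lower β-actin mRNA, leaving the normalised transcripts largely unchanged. Their parallel fall points to less cytokine expression per cell, and also argues against the juice merely interfering with the protein assay.

Sublethal injury could still suppress transcription, but the exposure looks low. Assuming roughly 0.5–2 mg of glycoalkaloids per gram of powder, the top dose supplies about 0.6–2.5 μM, around or below where membrane effects begin and below typical overtly toxic concentrations. That reaches the differentiated Caco-2 layer first, and the macrophages see only what crosses and is diluted below. An unusually glycoalkaloid-rich batch could matter, but it is not the likely explanation. Transepithelial resistance and a macrophage viability reading from the same wells would be easy confirmation.

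The student can reasonably conclude that apical potato juice at 1 mg/mL has moderate anti-inflammatory activity in this co-culture, reducing lipopolysaccharide-induced TNF-α and IL-6 at both the mRNA and secreted protein levels, provided the stimulation and budesonide controls behave as expected. If only the highest dose works, it should be reported as the lowest effective concentration tested. The experiment leaves open which constituent is responsible, whether it crosses the monolayer or acts through epithelial signals, and whether the activity would survive digestion.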